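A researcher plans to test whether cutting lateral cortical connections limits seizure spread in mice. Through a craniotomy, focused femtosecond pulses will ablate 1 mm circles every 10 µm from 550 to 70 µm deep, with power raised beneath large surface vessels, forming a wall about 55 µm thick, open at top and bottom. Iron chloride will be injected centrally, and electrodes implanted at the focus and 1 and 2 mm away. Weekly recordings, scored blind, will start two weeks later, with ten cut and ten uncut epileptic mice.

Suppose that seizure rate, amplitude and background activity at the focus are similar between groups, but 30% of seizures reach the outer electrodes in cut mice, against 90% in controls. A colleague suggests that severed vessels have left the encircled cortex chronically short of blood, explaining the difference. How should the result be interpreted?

The result supports the conclusion that cutting lateral connections limits seizure spread while leaving seizure generation intact. Chronic shortage of blood is an unlikely explanation.

For the colleague to be right, the encircled cortex would have to be impaired enough that its seizures became too weak to propagate. Tissue that starved should show depressed background activity, smaller discharges or an altered seizure rate. All three were measured at the focus, inside the wall, and all were similar between groups. What changed was whether seizures reached electrodes beyond the cut.

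The vascular anatomy points the same way. Cortex is supplied by arterioles that descend from the surface, roughly parallel to the wall. The cut stops 70 µm below the surface and is open at both ends, so the surface network and the vessels descending inside the cylinder should be largely spared. Raising the power under large vessels compensates for the light they absorb and scatter, while ablation remains confined to the focal point beneath them. Some capillaries and the occasional penetrating vessel in the thin wall will be damaged, but that should cause local injury without starving a 1 mm column, and acute bleeding and swelling have two weeks to settle.

The fall from 90% to 30% therefore indicates that horizontal connections crossing the cut depths are a major route of spread. The seizures that still escape could travel beneath the wall, above it or through surviving fibres.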